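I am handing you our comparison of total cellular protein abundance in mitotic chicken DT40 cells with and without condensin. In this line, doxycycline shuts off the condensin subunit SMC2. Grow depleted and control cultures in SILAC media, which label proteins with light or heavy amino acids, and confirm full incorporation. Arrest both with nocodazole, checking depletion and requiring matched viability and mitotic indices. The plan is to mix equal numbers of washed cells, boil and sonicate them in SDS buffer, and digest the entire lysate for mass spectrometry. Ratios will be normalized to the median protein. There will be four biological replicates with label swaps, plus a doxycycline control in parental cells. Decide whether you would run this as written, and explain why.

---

Let's see what has to hold for a SILAC ratio to mean abundance. The two populations must be comparable, and a protein must be recovered equally well from each. My first worry is recovery, because chromosomes lacking condensin are known to be mechanically fragile. If we were isolating chromosomes or discarding an insoluble pellet, they could partition differently even after mixing. But you mix intact cells, boil and sonicate in SDS, and digest everything, so there is no fractionation step for that fragility to bias.

Could we be comparing different cell states instead? Losing SMC2 disrupts segregation and eventually kills cells, so the depleted culture might be sicker or arrest less well. You already require matched viability and mitotic indices, along with confirmed depletion. Nocodazole is common to both sides, and the parental control covers effects of doxycycline itself, including those on mitochondrial translation.

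Then there is median normalization, which assumes that most proteins do not change together. That would be doubtful if we were removing a global regulator of growth or translation, but I see little reason to expect it from condensin. Some failed divisions could make depleted cells larger, and the median would hide a uniform increase. Still, that leaves us measuring each protein relative to the proteome, which is the sensible comparison here, and it also absorbs errors in cell counting.

What about the labels? Incorporation is checked, and any bias from heavy arginine converting to proline, or from a difference between the media, would follow the label and reverse in the swaps. Four biological replicates should give a reasonable view of the remaining scatter.

I would expect SMC2 to fall sharply, perhaps with its partners, since unassembled subunits are often degraded, and most other proteins to stay put. A protein that merely leaves the chromosomes would show no change, which is the correct answer to a question about total abundance.

None of my objections survives the design you have described, so I am confident enough to run it as written.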